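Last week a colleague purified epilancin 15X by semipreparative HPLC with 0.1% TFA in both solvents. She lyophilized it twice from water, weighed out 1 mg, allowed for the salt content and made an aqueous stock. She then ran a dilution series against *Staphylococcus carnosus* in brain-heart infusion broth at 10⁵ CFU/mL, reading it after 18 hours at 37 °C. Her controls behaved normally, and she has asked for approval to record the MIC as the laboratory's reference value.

Lyophilize the peptide from 2 mM HCl at least three times and repeat the assay before recording a value. For each cycle, she should use roughly 3 mL of acid per mg, freeze the solution in liquid nitrogen and dry it completely overnight. Sterile water comes only after the last cycle, followed by a fresh concentration measurement.

Her two dryings from water left trifluoroacetate on the peptide's basic residues. In that form, epilancin 15X gives markedly higher MICs, although the mechanism and exact factor remain uncertain. Her salt allowance fixed the weighing, where counterions add about 30%, but removed nothing. Normal controls offer no reassurance either, because the concern is the peptide's performance, and so little trifluoroacetate would not disturb growth by itself. The acid cycles drive it off and yield the chloride salt.

Under her conditions, exchanged material should have an MIC near 0.16 µM. If hers is far above that, she should look for remaining trifluoroacetate by fluorine NMR or ion chromatography, since a correct intact mass cannot demonstrate removal.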